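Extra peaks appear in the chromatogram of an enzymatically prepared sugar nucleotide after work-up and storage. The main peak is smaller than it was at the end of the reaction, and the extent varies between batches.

The likeliest cause is chemical breakdown during work-up, with pH, temperature and time varying between batches. Acid releases the sugar and nucleoside diphosphate, while alkali or divalent metals favour the monophosphate and a cyclic sugar phosphate. Volatile buffers can shift pH during drying. Keep everything cold and near pH 6 to 7, remove metals, lyophilise promptly and store aliquots at −80 °C.

The other candidate is enzyme carryover, including phosphatases, which a 10 kDa filtration straight after the reaction usually removes.

To distinguish them, coinject nucleoside, monophosphate and diphosphate standards, and incubate ultrafiltered and untreated portions overnight. Loss only in the untreated portion points to enzymes. Otherwise, sample after each work-up step to locate the damage, and use LC-MS for unmatched peaks. If these have your product's mass and you used an epimerase, traces may have survived filtration, so add fresh starting isomer to the filtrate and see whether it epimerises. Degraded batches can usually be rescued by anion exchange.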